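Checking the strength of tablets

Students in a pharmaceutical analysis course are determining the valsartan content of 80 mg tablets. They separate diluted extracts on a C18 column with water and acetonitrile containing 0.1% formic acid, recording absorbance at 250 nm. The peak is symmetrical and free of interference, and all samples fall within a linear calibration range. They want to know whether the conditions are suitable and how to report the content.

An additive deserves a second look when sartans are measured at trace levels by electrospray mass spectrometry. With a Jet Stream source, their [M+H]+ signals can often be around ten times higher in 1 mM ammonium fluoride than in 0.1% formic acid, although the factor needs checking on each instrument. These students, however, are measuring ultraviolet absorbance. Their detector involves no spray ionization, so there is no such signal to recover. Formic acid provides suitable retention and peak shape, and it should stay.

The calculation follows normal practice. Fit peak area against standard concentration, and obtain each sample concentration as (area − intercept) / slope. Multiply the concentration in mg/mL by the extraction volume in mL and by the dilution factor to find the mass extracted. For a single whole tablet, divide that mass by 80 mg and multiply by 100 to give the percentage of label claim. Include a blank and an independently prepared check standard, and report the mean and standard deviation across the tablets tested.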